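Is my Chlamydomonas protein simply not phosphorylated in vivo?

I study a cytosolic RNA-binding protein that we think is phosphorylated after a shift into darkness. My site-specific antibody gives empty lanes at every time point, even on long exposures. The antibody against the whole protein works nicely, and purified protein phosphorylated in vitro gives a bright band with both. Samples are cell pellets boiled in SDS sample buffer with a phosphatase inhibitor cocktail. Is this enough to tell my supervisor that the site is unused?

Not yet, because all your negatives share one preparation. Boiling cells in SDS can wipe out the signal from a phospho-specific antibody and leave the total protein looking fine, even with inhibitors in the tube. Your purified protein shows that the antibody works, but it never went through the extraction. Find out whether the same cells give a band when broken without heat.

1. Divide one dark-shifted culture in two, spin at 4°C, and drop both pellets into liquid nitrogen straight away.
2. Boil one pellet as you normally would.
3. Take up the other in about 300 µl of cold buffer containing 50 mM Tris pH 7.5, 150 mM NaCl, 5 mM EDTA, 1% Triton X-100, 50 mM NaF, and protease inhibitors. Beat it with 0.5 mm glass beads three times for a minute each, resting it on ice in between. Aim for 5 µg of protein per µl.
4. Mix this lysate with SDS loading buffer. Give half five minutes at 95°C and leave the rest unheated.
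5. Run about 50 µg of each preparation on one gel and compare phospho-to-total ratios. These are relative values and do not give the fraction phosphorylated.

A band in the unheated lane alone means you should stop heating these samples. A band in both bead lanes points to something else about the boiling protocol. If there is none anywhere, add your phosphorylated protein to a pellet before lysis to see whether it survives, and only then explore enrichment or other growth conditions.

Any new band should disappear with phosphatase treatment, and the antibody should ignore excess unphosphorylated protein. A mutant lacking the site is also worth testing if you have one.

The support for this problem is narrow and comes from yeast, and it does not establish that heat removes the phosphate. Most phosphoserines survive a short boil, while native lysates can retain phosphatase activity, so let your own gel decide which preparation to use.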